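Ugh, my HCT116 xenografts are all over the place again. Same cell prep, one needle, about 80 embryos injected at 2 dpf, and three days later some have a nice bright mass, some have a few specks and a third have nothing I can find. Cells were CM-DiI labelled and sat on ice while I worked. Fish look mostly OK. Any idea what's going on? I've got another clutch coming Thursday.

My best bet is that the embryos got very different doses, because cells settle and clump in the needle over 80 injections. In order, I'd suspect:

1. Drifting delivery. Filter through a 40 µm strainer, resuspend in PBS with 2% PVP-40 to slow settling, and mix and reload every 15 to 20 embryos. Check that a test drop holds roughly 200 to 400 cells.
2. Leakage or misplacement. Aim for the perivitelline space, where grafts generally do better than in yolk, and pause before withdrawing.
3. Cells dying while they wait. Those specks may be DiI-labelled debris. Wash well after labelling and use each prep within an hour or two.
4. Immune clearance. Some loss is normal, although HCT116 usually engrafts well.

On Thursday, keep the embryos in batches by injection order, image them about two hours after injection and again the next morning, and run trypan blue on the cells before and after the session. Uneven grafts at two hours point to delivery or leakage. If they start even but later batches fade, suspect cell health, and split the prep into two fresh lots next time. If all batches fade, check that the incubator really holds 34 °C before blaming macrophages.

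Inject about a third extra so you can keep only compact, similarly sized grafts at day one.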